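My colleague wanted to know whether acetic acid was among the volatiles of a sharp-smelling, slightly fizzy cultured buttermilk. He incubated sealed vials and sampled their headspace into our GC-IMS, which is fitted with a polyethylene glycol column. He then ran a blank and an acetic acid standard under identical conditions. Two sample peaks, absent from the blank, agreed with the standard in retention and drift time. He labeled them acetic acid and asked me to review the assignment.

His assignment stands. Doubt arises on 5%-phenyl columns, where ethyl acetate and diacetyl can impersonate the acid while even 700 mg/L or so goes unseen. Experience varies between labs, so users of those columns should check all three standards and an equally acid-rich, low-yeast product. Diacetyl overlap then calls for trying a drift tube near 120 °C or a polar column. His polyethylene glycol column is polar and elutes the acid long after both aroma compounds. The matching standard and clean blank are enough, and I approved the labels.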